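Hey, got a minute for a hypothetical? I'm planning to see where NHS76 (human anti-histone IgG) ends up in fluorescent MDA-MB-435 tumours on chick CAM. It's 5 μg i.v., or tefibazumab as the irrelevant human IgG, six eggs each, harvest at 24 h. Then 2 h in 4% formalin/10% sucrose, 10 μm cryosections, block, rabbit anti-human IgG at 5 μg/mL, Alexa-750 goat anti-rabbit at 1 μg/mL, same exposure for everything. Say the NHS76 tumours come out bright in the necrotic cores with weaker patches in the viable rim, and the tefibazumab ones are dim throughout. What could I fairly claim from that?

The detection antibodies could stick to human tumour, chick tissue or necrotic debris. To explain the result, however, they would have to do so only in NHS76 eggs. The tefibazumab tumours receive the same block, rabbit antibody, goat conjugate and exposure, and remain dim. Provided they contain comparable necrosis, that excludes detection background, autofluorescence, bleed-through from the tumour label and generic IgG trapping as the main source.

Formalin, sucrose and sectioning deserve separate thought, because they can expose histones that were inaccessible in life. Fixation disturbs membranes, freezing damages them further, and the blade opens nuclei. Any NHS76 still mobile in vessels or interstitium could then bind, which tefibazumab cannot mimic. But formalin also immobilizes IgG, sucrose limits ice damage, and the small amount of free antibody in a 10 μm section is greatly diluted by blocking and washing. Redistribution could contribute faint local patches, but it is unlikely to create bright cores, particularly since the free antibody should be most plentiful in the perfused rim.

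The fair claim is that, 24 hours after intravenous injection, NHS76 localizes preferentially to necrotic regions of these tumours, well above an irrelevant human IgG, consistent with binding to exposed chromatin. The weaker rim signal can be reported as patchy localization within viable regions. It does not establish entry into living cells, since scattered dying cells or extracellular chromatin would look similar. Adjacent H&E sections and a cell-death marker would confirm the cores and help identify those patches.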